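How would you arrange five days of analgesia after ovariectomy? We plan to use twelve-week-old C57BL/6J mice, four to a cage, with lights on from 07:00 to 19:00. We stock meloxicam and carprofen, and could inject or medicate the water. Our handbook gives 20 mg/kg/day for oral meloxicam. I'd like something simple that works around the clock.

Best answer: Start by asking how long each option leaves the animal without a dose. If that interval spans several half-lives, most of the drug disappears before the next arrives, whatever the day's intake adds up to.

Your mice will drink little between 07:00 and 19:00, and they clear half their meloxicam every 2.3 hours. They could swallow the full handbook dose and still spend the afternoon below estimated therapeutic levels.

So don't use that regimen, especially as five days of it can cause gut injury and, in females particularly, severe illness. Daily injections won't close the gap either, since 5 mg/kg subcutaneously maintains levels for only about six hours, and frequent repeats risk toxicity. Ask your vet about carprofen in the water, with separate cover for the operation and early recovery, and confirm that it controls pain after ovariectomy.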